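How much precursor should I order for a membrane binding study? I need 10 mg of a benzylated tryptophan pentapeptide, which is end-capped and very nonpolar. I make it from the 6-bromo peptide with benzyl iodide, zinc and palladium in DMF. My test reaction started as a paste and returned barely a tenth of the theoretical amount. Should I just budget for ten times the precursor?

Fix the solvent before you order. That paste suggests undissolved peptide, which in neat DMF goes with stalled coupling and bromine loss, so your estimate probably overstates what you need. Repeat the test in dry, degassed 3:2 DMF/DMSO, checking that the peptide dissolves. DMSO is compatible with the reaction, although using it alone tends to give less product. Evidence for the exact ratio is slim, so try 3:1 too. Then divide the moles you need by the better isolated yield, as a fraction, and add a margin for purification losses.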